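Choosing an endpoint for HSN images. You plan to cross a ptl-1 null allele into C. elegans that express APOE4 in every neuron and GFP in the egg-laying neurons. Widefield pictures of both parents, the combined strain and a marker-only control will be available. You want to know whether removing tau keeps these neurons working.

Avoid soma area and intensity, which the null allele alters without increasing internal hatching (bagging). Instead, sterilize the imaging animals and, on adult day 3, count proximal axons with kinks or hooks. Although these resemble guidance errors, they accumulate in adults and follow both bagging and its partial rescue. Keep a second count for blebbing, beading and missing processes or cells, which also follow bagging. Both genetic changes dim GFP, so confirm absences independently. Accept an endpoint only when its ranking of all four strains matches bagging in unsterilized siblings.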